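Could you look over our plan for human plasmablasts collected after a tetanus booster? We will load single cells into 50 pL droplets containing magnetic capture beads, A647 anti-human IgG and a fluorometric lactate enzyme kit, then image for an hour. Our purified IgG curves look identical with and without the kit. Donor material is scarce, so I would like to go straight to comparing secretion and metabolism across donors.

Run live cells with and without the kit first, including your most activated sample, and score whole-droplet A647 intensity, I, before calculating secretion. Cells plus kit can destroy the dye, which purified standards miss and bead-to-droplet ratios can conceal. This is known only for mouse B cells and one kit, so yours may be unaffected.

Image every ten minutes and calculate percentage loss as 100 × (first I − lowest later I) / first I. Flag values exceeding the median plus three standard deviations of occupied, kit-free droplets, checking for tracking and stitching mistakes.

Use adjacent empty droplets to assess bleaching, and cell-free mix spiked with lactate to assess the reaction alone. In a purely diagnostic run, see whether about 10 mM N-acetylcysteine, given 30 minutes beforehand and in the droplets, brings flagging back to baseline.

Give each donor's flagged fraction, listing those cells' IgG as unmeasurable. Dropping them favors low lactate producers, so compare the remaining secretor frequency and rates against kit-free values. If fading is common, base donor IgG comparisons on kit-free runs.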